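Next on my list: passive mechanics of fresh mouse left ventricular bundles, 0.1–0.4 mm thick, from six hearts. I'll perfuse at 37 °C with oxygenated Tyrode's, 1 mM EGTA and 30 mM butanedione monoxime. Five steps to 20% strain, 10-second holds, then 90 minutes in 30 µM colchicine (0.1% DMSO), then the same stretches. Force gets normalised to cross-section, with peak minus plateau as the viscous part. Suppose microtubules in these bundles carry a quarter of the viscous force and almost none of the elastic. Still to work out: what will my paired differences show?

I'll start with whether the microtubule force survives to the first measurement and is gone by the second. The tissue is fresh, intact and warm, so the network should be present, and EGTA with butanedione monoxime suppresses cross-bridge force that could obscure it. Colchicine has at most 0.2 mm to diffuse, which takes roughly minutes to tens of minutes. Ninety minutes at 30 µM should remove most of the network, although some stable microtubules may remain and make the effect slightly smaller.

Could something else change between the measurements? The treated run always comes second, so solvent, deterioration or softening from the first stretches would be credited to colchicine. To mimic or cancel the effect, these would have to shift viscous force by around a quarter. I wouldn't expect 0.1% DMSO to approach that. Thin, oxygenated, non-contracting bundles have low energy demand, making hypoxic rigor unlikely, and titin and collagen should be fairly stable over this period. Some stretch softening is plausible, but it would usually lower the plateau too. Preconditioning and a few vehicle-only bundles would show its size.

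Then I follow the force into the calculation. Any microtubule stress that hasn't relaxed by ten seconds stays in the plateau and gets counted as elastic. Most should relax within seconds, so I expect little spillover. With identical ramp speeds and the same cross-section used for both runs, the geometry cancels from each bundle's fractional change.

I expect the paired differences to show viscous stress falling by roughly 20 to 25%, with the plateau nearly unchanged. Peak stress will fall by about the same absolute amount as the viscous part, and so by a smaller percentage. The absolute differences should be clearest at the larger strains, and they can reasonably be read as the microtubule contribution at that stretch speed.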